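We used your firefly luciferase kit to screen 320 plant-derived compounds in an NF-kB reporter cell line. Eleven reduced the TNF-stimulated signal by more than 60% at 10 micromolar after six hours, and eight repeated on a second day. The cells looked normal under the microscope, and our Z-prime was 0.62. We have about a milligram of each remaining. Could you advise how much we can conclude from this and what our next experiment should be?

You have eight reproducible hits in a sound assay, but you can't yet call them NF-kB inhibitors. Many plant compounds, including resveratrol and some flavonoids, inhibit firefly luciferase directly. Others suppress transcription or translation generally, or cause toxicity that isn't visible at six hours. Neither a good Z-prime nor a repeat excludes these.

I would next run a luciferase counterscreen. Make lysate from TNF-stimulated cells that have seen no compound, add each hit at 1, 10 and 30 micromolar, wait 15 minutes and read with your usual reagent. Include matched DMSO and resveratrol as a control inhibitor. An immediate loss of signal means enzyme inhibition or light absorption. Set those compounds aside rather than discarding them, since some also have real pathway activity.

Then run eight-point, threefold dilutions from 30 micromolar in triplicate, keeping DMSO constant at 0.3% or less and including an IKK inhibitor such as TPCA-1. In parallel, measure viability with resazurin at 6 and 24 hours and test a constitutive luciferase reporter, ideally with the same luciferase version, because a more stable enzyme can hide general suppression. Favor compounds with roughly tenfold separation between NF-kB inhibition and these effects.

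The deciding test is an endogenous response. Pretreat for an hour, add TNF, and measure IL8 and NFKBIA mRNA by qPCR after one to two hours, or secreted IL-8 by ELISA at six hours if your line makes it. With only eight hits, you could test them all. For those that pass, IkB-alpha degradation and p65 nuclear entry at 15 to 30 minutes will help locate the block.

Material isn't limiting, since a milligram at a molecular weight of 400 makes 250 microliters of 10 millimolar stock. Freeze single-use aliquots, check identity and purity by LC-MS, and look for Michael acceptors and quinones, which often inhibit NF-kB but hit many other proteins too.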